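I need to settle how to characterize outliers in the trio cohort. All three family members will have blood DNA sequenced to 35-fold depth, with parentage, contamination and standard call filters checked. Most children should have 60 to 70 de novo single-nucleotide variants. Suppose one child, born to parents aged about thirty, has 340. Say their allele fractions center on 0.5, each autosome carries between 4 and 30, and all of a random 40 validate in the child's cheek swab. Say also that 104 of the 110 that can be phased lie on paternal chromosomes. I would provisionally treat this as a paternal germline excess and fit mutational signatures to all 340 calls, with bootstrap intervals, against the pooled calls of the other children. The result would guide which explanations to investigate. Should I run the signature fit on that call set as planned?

A count five times the expected one could come from bad calls, but 40 successful validations out of a random 40 put the false fraction below about 7% with 95% confidence. Explaining the excess would require about 80%. Mutations from an expanded blood clone could be real without being germline, but I would expect them to be weak or absent in the cheek. Swabs do contain leukocytes, so the phasing is the stronger evidence here. Mutations acquired after fertilization should fall about equally on both parental copies, and these plainly do not. Allele fractions centered on 0.5 point the same way.

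Could these be inherited variants that I missed in the father? They would validate in the child and phase paternally. However, at 35-fold depth a heterozygous allele is rarely missed, and parentage and contamination have been checked. A deletion or loss of heterozygosity in his blood could hide alleles, but would concentrate them in particular regions. With only 4 to 30 calls on each autosome, no one region can account for much of the excess.

The numbers also agree with each other. A typical child with 65 mutations would have about 13 maternal ones. If all 275 extra mutations were paternal, I would expect about 96% of phased calls to be paternal, and I have about 95%. A father of thirty cannot supply that excess through age alone.

Fitting all 340 includes the ordinary background, but that is only about a fifth of the calls, and the other children show me its spectrum. Restricting the fit to phased paternal calls would discard over two thirds of the data for a small gain in purity. A few hundred mutations should reveal a dominant, distinctive process, although similar or flat signatures may remain hard to separate, as the bootstrap should help show.

I am confident in the provisional paternal reading, and less sure that the spectrum will single out a cause. Since its job is only to guide further investigation, I will fit all 340 calls as planned.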